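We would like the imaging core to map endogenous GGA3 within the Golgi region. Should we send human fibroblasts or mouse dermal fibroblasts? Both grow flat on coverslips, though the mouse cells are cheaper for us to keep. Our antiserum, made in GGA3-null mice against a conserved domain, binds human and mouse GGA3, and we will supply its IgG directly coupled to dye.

Background from an anti-mouse secondary is no concern, since your antibody carries its own dye. The choice matters because you are taking a reagent against a family resemblance into cells with different mixtures of that family. Where the target runs low, even slight recognition of an abundant cousin can dominate the picture.

Mouse dermal fibroblasts have ample GGA1 and scarcely any detectable GGA3, whereas human fibroblasts show GGA3 readily. Both proteins occupy the trans-Golgi network, so a convincing map from the mouse cells might really be of GGA1.

Please send the human cells, with two checks. Mice lacking GGA3 can raise antibodies to GGA1 despite making it themselves, so we cannot count on self-tolerance. First, blot the actual line for every GGA, with brain lysate as a positive control. Second, include verified GGA3 and GGA1 knockdowns, because blots cannot predict cross-reaction after fixation. If GGA1 contributes, try adsorbing the IgG against purified GGA1, and we will retest it before mapping.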